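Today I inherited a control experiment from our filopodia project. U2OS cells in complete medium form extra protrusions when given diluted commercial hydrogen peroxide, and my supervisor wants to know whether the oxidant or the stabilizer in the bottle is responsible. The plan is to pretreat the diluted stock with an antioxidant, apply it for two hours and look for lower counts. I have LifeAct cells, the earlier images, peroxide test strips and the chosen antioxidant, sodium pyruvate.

The detail that matters is that the scavenger is pyruvate. It reacts directly with H₂O₂ to give acetate, carbon dioxide and water, so it consumes the suspected signal.

I would distrust a simple antioxidant test if I were adding propyl gallate to starved cells. There it probably acts like superoxide dismutase, making additional H₂O₂ outside the cells and raising filopodia counts. I would then need catalase to interpret the result. Pyruvate does not work that way, and I am using it on a known oxidant in a tube, so the expected direction of the effect is straightforward.

I will go ahead as planned. I will incubate the diluted stock with excess pyruvate and use a strip to confirm that the peroxide has gone. Then I will compare untreated cells with cells given peroxide, quenched peroxide or pyruvate alone, across independent repeats. If quenching returns counts to baseline and pyruvate alone changes nothing, I will attribute the induction to the oxidant. If induction persists, I will examine the stabilizer.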